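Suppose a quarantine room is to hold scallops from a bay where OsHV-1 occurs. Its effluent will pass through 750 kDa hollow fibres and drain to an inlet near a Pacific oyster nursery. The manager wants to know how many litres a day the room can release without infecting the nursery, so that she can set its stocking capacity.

Begin with what reaches the drain. If raw effluent holds C genomes per litre, the filter passes a fraction p, and the daily volume is V, then the daily release is C × p × V. Reasoning from virus size sets p to zero and makes any volume appear safe.

For OsHV-1 in oyster homogenate, however, p is near 0.05 at 750 kDa. The log reduction is −log₁₀(0.05), or 1.3, and the permeate kills susceptible young oysters when injected. Someone concentrating virus cares about recovery and can be content with retaining 95%. The nursery receives the rest, which is fifty thousand genomes for every million entering.

Tank effluent and a different module could shift p, and waterborne exposure need not act like injection. An allowable V therefore requires both a measured p and evidence about infectivity.

1. Assemble a pilot with 750 kDa followed by 500 kDa. Homogenate treated this way retains only traces of viral DNA, if any, and does not kill. That outcome involves a twentyfold depletion ahead of the second module, so it gives no assurance about 500 kDa by itself.

2. Run undiluted worst-case effluent. Have a contained laboratory also run about 10 ml of full-strength, clarified infected homogenate, since a feed with no virus tests nothing.

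3. Make the fractions up to the starting volume and assay feed, retentate and permeate by qPCR. Divide permeate concentration by feed concentration to obtain p.

4. Calculate the dose per test animal as permeate genomes per millilitre multiplied by 0.1 ml.

5. Inject susceptible oysters, the species at risk, with 100 µl of permeate, feed or seawater. Track survival and examine survivors by qPCR.

6. Take the projected daily release and the infectivity results to the authority that permits the discharge.

Until the system is approved, stock only as many scallops as you can support while holding and disinfecting all their effluent.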